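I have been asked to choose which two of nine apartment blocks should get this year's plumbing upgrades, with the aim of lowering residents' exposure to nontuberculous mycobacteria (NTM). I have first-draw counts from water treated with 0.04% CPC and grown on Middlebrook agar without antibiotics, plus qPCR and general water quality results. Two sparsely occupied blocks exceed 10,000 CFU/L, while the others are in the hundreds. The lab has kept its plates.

I should recommend having the colonies identified before any money is assigned. Stagnant plumbing can supply enough other bacteria to overwhelm CPC treatment, so my two leaders could be overstated tenfold while the other counts are nearly right. Matching qPCR would not reassure me, since stagnation encourages both groups. I will look at heterotrophic plate counts instead, treating thousands of CFU/mL as a rough, unvalidated warning.

I need the lab to pick a random 10% or more from each sample and run MALDI-TOF with bead beating, a mycobacterial library and a positive control. Unknowns need staining for acid-fastness or sequencing. I will multiply each count by its own NTM fraction, meaning confirmed isolates over isolates analyzed, and rebuild the priority list.

I must watch the zeros. No NTM in 20 picks still allows about 15%, or 1,500 of 10,000 CFU/L, so I would request more picks. I also cannot drop a block whose adjusted count is low but whose qPCR is high. Its culture is compromised, and it needs resampling before I decide.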